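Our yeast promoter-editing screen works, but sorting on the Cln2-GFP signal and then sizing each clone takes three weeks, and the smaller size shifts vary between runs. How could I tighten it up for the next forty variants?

I'd drop the sort and size sequence-verified clones in parallel. Forty variants fit a plate format, and Cln2-GFP varies so much through the cell cycle that sorting partly selects for stage and size. Expect roughly two weeks.

- Edit each variant separately and keep three independent clones, so stray mutations or diploids stand out. Discard petites, which run small.
- Grow in one batch of filter-sterilized synthetic medium at 30°C for at least eight doublings, harvesting at OD600 0.1 to 0.3. Harvest density is my first suspect for your variation. Setting up several overnight dilutions ensures one is ready.
- Sonicate briefly and measure at least 20,000 cells on a Coulter counter, checking calibration with beads.
- Randomize positions and include several parent cultures in every run, plus whi5 and cln3 deletions as small and large controls.
- Express median volume relative to that day's parent, and repeat on three days. Use clones as replicates and day as a blocking factor.

Read GFP from the same cultures by flow, with an untagged control. If Coulter time is limited, rank by forward scatter and size only the candidates. Pooled sorting and sequencing becomes worthwhile at hundreds of variants.

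First, run the parent and one weak variant on three days to see how small a shift you can resolve. Include one moderate overexpressing variant in both tagged and untagged backgrounds, each against its own parent, in case GFP weakens Cln2 and blunts the shifts. If the untagged shift is clearly larger, size your variants in that background and keep the tagged versions for expression.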